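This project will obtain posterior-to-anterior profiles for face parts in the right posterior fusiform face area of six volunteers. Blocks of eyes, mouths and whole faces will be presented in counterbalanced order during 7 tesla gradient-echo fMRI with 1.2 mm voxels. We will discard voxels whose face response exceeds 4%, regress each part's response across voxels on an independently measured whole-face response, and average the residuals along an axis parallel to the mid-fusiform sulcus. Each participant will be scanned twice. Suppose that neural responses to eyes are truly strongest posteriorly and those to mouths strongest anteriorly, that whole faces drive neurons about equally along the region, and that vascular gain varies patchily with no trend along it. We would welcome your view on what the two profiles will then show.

Because whole faces contain eyes and mouths, the regression might seem liable to remove part-specific signal. However, it removes only what covaries with the whole-face response across voxels. Here, whole faces drive neurons about equally throughout, so that regressor mainly measures patchy vascular gain, which has no posterior-to-anterior trend. It therefore cannot absorb the gradients. The 4% cutoff mostly removes large-vein voxels, and averaging smooths the remaining patchiness.

The profiles should show the true opposing trends in both sessions, allowing for noise. Eye residuals will fall from positive posteriorly to negative anteriorly, and mouth residuals will rise from negative to positive, with the two crossing near the middle.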